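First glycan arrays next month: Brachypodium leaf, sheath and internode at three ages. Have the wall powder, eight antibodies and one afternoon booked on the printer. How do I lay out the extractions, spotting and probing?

I'd extract 10 mg of each powder, with three biological replicates, giving 27 samples. Shake with a bead for two hours in 300 µl of 50 mM CDTA, pH 7.5, spin, then repeat with 4 M NaOH containing 0.1% sodium borohydride.

Print four fivefold dilutions in your printer's glycerol buffer, in duplicate, on nitrocellulose. That's 432 spots, plus blanks and polysaccharide standards. Aim for twelve arrays, covering eight antibodies, secondary-only controls and spares. Extract the day before, and spin again before loading, since particles block the printer.

Block in 5% milk in PBS, then allow two hours each for primary (1:10 for LM supernatants) and matching alkaline phosphatase secondary (1:5000), washing after each. Develop with BCIP/NBT and compare unsaturated spots within each antibody. Weak pectin signals are normal in grasses, but score both extracts, since Brachypodium galactan and arabinan can come out mainly in NaOH.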